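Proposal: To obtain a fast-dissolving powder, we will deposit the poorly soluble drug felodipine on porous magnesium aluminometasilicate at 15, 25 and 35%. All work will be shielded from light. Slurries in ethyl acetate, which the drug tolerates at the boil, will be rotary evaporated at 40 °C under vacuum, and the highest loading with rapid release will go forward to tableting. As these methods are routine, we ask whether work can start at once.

Review: Felodipine's sensitivity to light would be the first objection of many readers, but the shielding answers it.

My reservation is that the proposal optimizes composition while leaving the conditions of deposition to habit. Wherever a porous solid takes up material from an evaporating solution, those conditions can decide how much gets inside. A cooler solution commonly reaches its solubility limit with more solvent still present, and the solute may crystallize without ever being adsorbed.

The higher felodipine loadings would be the most exposed. They could fail because of the cool evaporation, and the team would carry forward a needlessly dilute powder and a bulkier tablet. I cannot say that this will happen with this drug and carrier, but it is cheap to find out.

The precedent is fenofibrate in mesoporous silica, where evaporation at the atmospheric boiling point gives fewer crystals and markedly faster release, probably because hot solvent holds the drug in solution during pore entry. Please settle temperature before running the loading series. Make one 25% batch as proposed, and boil another at 77 °C, vented, applying vacuum only once the liquid has gone (below 10 mbar, 30 minutes). Use calorimetry and diffraction on both, and follow non-sink dissolution for two hours. If the hot batch is faster and the similarity factor f2 is below 50, prepare the whole series hot.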